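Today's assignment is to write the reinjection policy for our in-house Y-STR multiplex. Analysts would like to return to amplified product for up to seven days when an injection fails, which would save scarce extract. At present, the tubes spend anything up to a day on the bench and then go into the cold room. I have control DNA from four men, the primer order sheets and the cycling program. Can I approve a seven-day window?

I can approve it only for product in which the enzyme has been stopped. My instinct was to check that enough signal survives, but a strong peak can be in the wrong place. The A-tailed allele, N, can gain another untemplated base from leftover Taq. One day on the bench can leave N+1 half as high as N or more, and the cold room will not halt it. Eventually N may disappear.

The central rule will be to stabilize immediately after cycling. I favor EDTA to about 3 mM, enough to sequester our magnesium; 1 mM will not do. Freezing at −20°C or adding three volumes of formamide will also be allowed.

Little is established across different master mixes, so I need to validate ours as follows.

1. I will amplify the four controls and size a portion of each without delay, fixing the true position of N.
2. I will split the rest at once into stabilized and untreated tubes, keep sets at room temperature and 4°C, and inject on days one, four and seven.
3. I will tabulate H(N+1)/[H(N) + H(N+1)] by locus, with H as peak height. Equal heights mean half has converted. If only the untreated values climb, continued polymerase activity is the likely cause. Lone peaks get checked against day zero too.
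4. I will reheat suspect samples in fresh formamide. A folded strand should resolve, whereas an added base will stay.
5. I will check the order sheets for each unlabeled primer's 5′ base. G promotes the addition at least as much as A, followed by C and then T, though this cannot identify affected loci by itself. Adenylation tails at troublesome loci are candidates for removal.
6. I will titrate Taq and final extension until they just clear N−1, since any surplus feeds N+1.

The policy will also state that shifted product cannot be rescued. Analysts must use a valid fresh trace or amplify again.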